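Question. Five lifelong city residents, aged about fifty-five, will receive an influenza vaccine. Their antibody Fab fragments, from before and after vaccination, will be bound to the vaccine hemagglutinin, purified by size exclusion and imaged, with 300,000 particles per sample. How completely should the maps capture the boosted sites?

Model answer. Sparse sampling is the obvious concern, but 300,000 particles is ample by usual standards. More important is that binding must persist through a separation. Such steps shed loosely held parts while the rest looks healthy. The enzyme formate hydrogenlyase, purified under oxygen-free gas containing hydrogen, keeps its hydrogenase activity yet loses a loose subunit, possibly because hydrogen weakens the contact.

People of this age carry memory of earlier strains. Antibodies recalled from it may hold the vaccine protein weakly, and their Fabs probably detach during purification. Expect stable binders to appear, with a possible undercount of unknown size.

Fabs missed on the vaccine antigen can be visible on an older strain resembling their original target. Map both samples separately on the vaccine hemagglutinin and on ones from the donors' childhood and young adulthood. Compare time points within each antigen, then combine the sites that appeared or increased.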